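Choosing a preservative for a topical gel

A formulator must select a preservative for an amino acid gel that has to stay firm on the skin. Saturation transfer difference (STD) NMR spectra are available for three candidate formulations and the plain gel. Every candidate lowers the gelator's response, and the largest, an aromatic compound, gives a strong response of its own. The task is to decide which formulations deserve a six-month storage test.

Rejecting the aromatic candidate as a displacer could discard the firmest formulation. Fibres can grow by incorporating additives, including bulky ones that exchange, and gelator STD can fall whether stiffness rises, holds or drops.

At matched gelator loading, obtain each solid fraction from quantitative proton NMR as 1 − visible/total concentration. Seek rigid preservative by wet-gel carbon-13 cross-polarisation magic angle spinning NMR. Broad preservative peaks with more solid gelator make stiffening plausible, whereas absent peaks with less solid gelator predict softening. These patterns rest on limited evidence, so measure the storage modulus before shortlisting.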